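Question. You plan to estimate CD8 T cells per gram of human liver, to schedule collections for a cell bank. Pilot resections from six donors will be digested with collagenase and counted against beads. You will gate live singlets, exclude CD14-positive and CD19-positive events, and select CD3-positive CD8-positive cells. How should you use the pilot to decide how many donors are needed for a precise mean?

Model answer. Donor numbers depend on the pilot's mean and variance, and both rest on letting a single marker decide what is removed. A marker found to be exclusive in one setting may label other cells elsewhere. In mice, Trpv1-Cre is used to ablate pain and temperature neurons, yet it also marks position sensors of the back, which checks on leg muscles miss.

Here CD14 is meant to remove monocytes, as it does in blood. In liver, genuine CD8 T cells can carry it, apparently acquired from myeloid cells. The share may be under a tenth in a typical donor and approach half in another. The pilot could therefore give a low mean and a distorted variance, and adding donors would not correct the bias.

Laboratories disagree on how common these cells are, so the pilot should measure them. Give CD14 its own channel, keep CD19 in the dump, and remove myeloid cells by scatter and CD3. Stain fresh cells after Fc blocking, gate strict singlets, and display CD14 only after selecting CD8 T cells, using a fluorescence-minus-one control. Then calculate donor numbers from totals that include both subsets.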